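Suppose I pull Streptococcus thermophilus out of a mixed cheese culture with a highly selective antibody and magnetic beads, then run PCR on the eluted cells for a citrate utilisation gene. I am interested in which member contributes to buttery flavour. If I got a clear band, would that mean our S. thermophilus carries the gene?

A band arises from any matching DNA in the eluate, whoever owns it. Selective capture of Lactobacillus acidophilus brings other species along, so I must check that risk here. Trypsin-EDTA reduces it there, but might damage my antigen. I will split one bead-bound sample, give half 0.25% (w/v) trypsin-EDTA for 15 minutes at 37 °C before the column, and compare purity and recovery by cytometry, plating and 16S sequencing. I will keep the treatment if purity rises and recovery holds, and assign the gene only after testing identified colonies.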